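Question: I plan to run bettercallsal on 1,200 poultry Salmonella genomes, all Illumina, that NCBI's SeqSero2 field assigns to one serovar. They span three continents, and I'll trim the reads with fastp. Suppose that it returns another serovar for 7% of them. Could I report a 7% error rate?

Best answer: You would be measuring one prediction against another, made on somebody else's system. Such a comparison counts disagreements without saying which side is responsible. If NCBI's field has let other serovars into your set, bettercallsal loses a point each time it recognises one, and your error rate is inflated.

Stored SeqSero2 calls aren't interchangeable with your own. The evidence is narrow and the cause unknown, but around 5% can change on a local run, mostly to one serovar. That could cover most of your 7%.

Run SeqSero2 yourself and group the conflicts by alternative serovar. Don't give SISTR's cgMLST label the casting vote, as it can give a relative with different flagellin the original name. Add references, build a tree of the disputed antigen gene, and cluster allele profiles and gene content separately. Relabel where these all back the local call, and report concordance with each source.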